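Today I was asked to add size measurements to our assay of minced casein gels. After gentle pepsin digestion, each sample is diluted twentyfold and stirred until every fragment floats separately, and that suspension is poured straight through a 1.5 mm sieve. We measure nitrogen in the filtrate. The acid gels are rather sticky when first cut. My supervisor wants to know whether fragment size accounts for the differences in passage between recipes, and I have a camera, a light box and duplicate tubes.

My first thought is whether the sieve sees anything my pictures would miss. That happens when sticky digesta are sieved with their clumps intact but photographed after dispersal. Here, however, the fragments are fully separated before sieving, so ordinary dispersed images represent the right material. I will dilute and stir the duplicate tubes identically, photograph a thin layer, and calculate each fragment's diameter as 2√(area/π). Then I will compare the proportion of area in fragments over 1.5 mm with nitrogen passage. There is no need for an additional set of undiluted pictures.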